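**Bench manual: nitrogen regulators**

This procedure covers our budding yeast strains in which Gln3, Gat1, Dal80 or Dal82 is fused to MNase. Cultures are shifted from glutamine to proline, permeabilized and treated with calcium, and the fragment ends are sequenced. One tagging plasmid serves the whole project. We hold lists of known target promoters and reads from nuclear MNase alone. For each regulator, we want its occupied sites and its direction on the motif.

1. Choose the plasmid with eight vector residues followed by 3×FLAG and joining residues, about 33 altogether. Dropping to eight does not guarantee narrower cuts, and some fusions stop cutting, possibly for lack of reach.
2. Pick the terminus from the domain map, favoring the one held against DNA. This is your best prospect for a directional pattern.
3. Pair any shortened construct with its full-length counterpart. Little evidence exists on length, and one regulator does not predict another. Lengthen any fusion that is expressed yet fails to cleave.
4. Quench about 30 seconds after calcium, and base all calls on that tube. Motif-poor peaks from longer digests need outside validation because they may be bystander cuts. Run random sites through the same motif search and alignment, then compare DNA shape and distance to strong sites.
5. Multiply end counts by genome size/mapped fragments so that libraries are comparable, subtract the matching MNase-only values, and average strand-aligned 100 bp windows.
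6. Look for roughly tenfold or greater enrichment at known sites to show that the fusion works. Then inspect motifs with p < 0.001. A dominant flank shows direction, while equal flanks leave it open.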